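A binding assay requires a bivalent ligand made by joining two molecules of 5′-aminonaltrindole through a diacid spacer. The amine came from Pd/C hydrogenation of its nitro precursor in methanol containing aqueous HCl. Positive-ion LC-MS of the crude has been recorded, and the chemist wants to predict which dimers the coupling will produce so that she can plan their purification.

The dimers follow from the amines present. Nitro reduction gives [M+H]⁺ 430.21, and over-reduction adds 2.02. Stopping there overlooks HCl, which may supply chlorine even under hydrogen, probably to the phenol ring. Replacing hydrogen adds 34.969 − 1.008 = 33.96, and chlorine's natural isotopes therefore give 464.17 and 466.17 at about 3:1. This amine would still couple, yielding dimers 34 or 68 Da heavier. The evidence comes only from the 7′ isomer, so search for that pair eluting apart from the target. Remove any such material before coupling, and substitute acetic acid for HCl in future reductions.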